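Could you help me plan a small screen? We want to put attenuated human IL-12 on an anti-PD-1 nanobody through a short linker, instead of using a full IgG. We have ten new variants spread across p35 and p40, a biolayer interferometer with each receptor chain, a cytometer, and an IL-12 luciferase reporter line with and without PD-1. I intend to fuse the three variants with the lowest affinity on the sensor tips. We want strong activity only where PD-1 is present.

Build your shortlist from variants that bind intact cells poorly but can still signal, and include the established low-binding p40 design as your starting candidate.

The sensor tips can locate a defect, but they don't show whether a variant attaches to a cell. Mouse p35 Y163A/K166A binds isolated IL-12Rβ2 poorly, yet binds cells well and gains essentially nothing from anti-PD-1 on PD-1-positive reporters. A p40 mutant with severely impaired cell binding gains a great deal. Human IL-12 shows the same contrast in rescue. The likely explanation is that the antibody supplies missing attachment and has little to offer a cytokine that is already attached.

1. Titrate all ten variants and wild type on intact cells carrying both IL-12 receptor chains, and read binding by flow cytometry. Leave the nanobody off, since its grip on PD-1 would hide the differences.

2. Run the free variants on the reporter, going to high concentrations. Look for residual activity, because no anchor can rescue a cytokine that cannot signal.

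3. Put variants with strongly reduced cell binding and some signaling at the front of the queue. Cell binding isn't established as a predictor for new mutations or for your short-linker geometry, so keep the others as later candidates.

4. Make each candidate twice, once with the anti-PD-1 nanobody and once with an irrelevant nanobody, keeping the linker and orientation identical.

5. Titrate each pair side by side on PD-1-positive reporters, up to doses that signal. A clear shift to lower concentrations with targeting means rescue. Overlapping curves mean none on these cells, however well the fusion binds.

6. Repeat promising pairs on the PD-1-negative line or with PD-1 blocked, where the advantage should disappear.

Take forward the variants with a clear PD-1-dependent gain, and drop a candidate only after you have seen its paired curves.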